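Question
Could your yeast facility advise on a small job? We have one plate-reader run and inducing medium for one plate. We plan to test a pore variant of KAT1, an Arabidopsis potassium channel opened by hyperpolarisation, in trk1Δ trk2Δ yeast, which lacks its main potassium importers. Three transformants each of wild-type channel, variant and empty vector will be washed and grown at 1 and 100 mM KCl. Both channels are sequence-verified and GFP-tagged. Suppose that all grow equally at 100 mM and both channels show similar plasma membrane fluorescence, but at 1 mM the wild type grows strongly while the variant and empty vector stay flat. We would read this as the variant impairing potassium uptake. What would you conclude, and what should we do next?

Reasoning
This rescue assay works because yeast without its Trk importers needs another route for potassium when the supply is low, and its strongly negative membrane potential can open an inward channel. KAT1 is, as I know it, a classic fit for that arrangement. Strong wild-type growth beside a flat empty vector would show that those conditions hold on this very plate.

Could the variant simply be missing or stuck inside the cell? Similar plasma membrane fluorescence argues against both, and the sequence is verified. The tag cannot be generally disabling, since the tagged wild type works. Could potassium carried over from the preculture be creating the difference? The cells are washed, and carryover would help the empty vector too. One odd transformant would not explain agreement among three.

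I should take toxicity more seriously, because a pore change can let other ions through. Equal growth at 100 mM argues against a general burden or a severe leak. It cannot exclude a selectivity defect that high potassium masks, with sodium or ammonium competing at 1 mM. But that would most plausibly be another way of failing to accumulate enough potassium, so it bears on the mechanism more than on the proposed reading.

Might the channel still conduct but need a more negative voltage to open? It might, and a small residual current could also fall below what growth requires. Either would still be impaired uptake in these cells. Those possibilities would matter if the claim were that the pore is completely dead, but nobody is claiming that. Nothing I have considered calls for changing the only plate available.

I would therefore conclude, with good confidence, that the variant impairs KAT1-mediated potassium uptake in yeast, as judged by growth at 1 mM, despite apparently normal delivery to the membrane. They should run the plate as designed and, if it comes out as described, report that conclusion with the growth curves and localisation images. This question needs no further experiment.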